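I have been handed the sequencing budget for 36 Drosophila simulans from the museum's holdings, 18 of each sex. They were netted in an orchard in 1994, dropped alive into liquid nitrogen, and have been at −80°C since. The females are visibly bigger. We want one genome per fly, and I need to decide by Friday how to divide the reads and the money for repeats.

Do the females need extra cover? They might if these were old pinned flies. Bigger bodies may decay longer while air-drying, so weak libraries tend to come from females, while a 1 mg male can sequence well a century later. Labs disagree on that pattern, so it needs checking in each collection.

But these were frozen alive and never sat drying. I will pool evenly as usual and keep one general reserve for any low-yield extracts. Comparing the sexes in the routine first-pass quality report will tell me whether that was right.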